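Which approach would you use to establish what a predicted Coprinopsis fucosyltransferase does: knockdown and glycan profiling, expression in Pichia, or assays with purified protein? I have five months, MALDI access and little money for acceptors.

I'd express it in Pichia and assay the product by MALDI, purifying only as far as needed. Pichia has no fucosylation background, but it also lacks GDP-fucose, so plan on in vitro assays, as profiling the host's glycans won't reveal activity.

Make a tagged, secreted version without the membrane anchor, plus a full-length version to assay in microsomes. Meanwhile, profile Coprinopsis glycans to choose acceptors, using PNGase A because PNGase F misses core α1,3-fucosylated glycans. Cheap candidates include lactose, chitobiose, RNase B glycans, glycosidase-trimmed IgG glycopeptides and the fungus's own glycans after mild acid defucosylation.

Start with 10 µL reactions containing 1 mM GDP-fucose, 10 mM manganese chloride and 50 mM MES at pH 6.5, overnight at 25 °C. Look for a gain of 146 Da that is absent from empty-vector and no-donor controls. Allow two months for expression, one for screening and two for linkage work, since mass alone won't establish the position.

Full purification is worthwhile for kinetics or if crude material degrades your acceptors. If nothing expresses by week eight, try insect cells. I'd choose knockdown first only if transformation is already routine in your lab and you have a fucosylated glycan to follow, because residual activity or paralogues can hide the effect. If the wild type shows no such glycan, try another medium or two with uninoculated blanks, since the gene may not be expressed under your conditions.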